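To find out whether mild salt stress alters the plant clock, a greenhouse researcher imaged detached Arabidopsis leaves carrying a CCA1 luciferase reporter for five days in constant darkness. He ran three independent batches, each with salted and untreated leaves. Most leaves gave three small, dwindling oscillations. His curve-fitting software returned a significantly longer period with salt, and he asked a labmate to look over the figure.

The figure does not yet establish that salt slows the clock. A fitted cosine assumes a particular shape, which a dwindling rhythm may not keep. Timing another feature of these leaves could produce significant shortening, and adding leaves would not remove a distortion common to them all.

He should give every leaf five period values from an identical stretch of detrended recording. One comes from a damped cosine. The others are the average spacings of maxima, minima, upward passages through the mean, and downward passages through it. Another sinusoidal fitting program would add little because it shares the shape assumption.

Each measure then needs its own salt comparison, using 10,000 label shuffles within batches and Bonferroni-adjusted p-values. The revised figure should display all five differences. Matching signs support a direction and a range of sizes, whereas a lone effect is provisional. Significant differences in both directions leave the salt effect unresolved.

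How often this happens in leaves is uncertain, so repeating the work with another clock reporter would be a useful check.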